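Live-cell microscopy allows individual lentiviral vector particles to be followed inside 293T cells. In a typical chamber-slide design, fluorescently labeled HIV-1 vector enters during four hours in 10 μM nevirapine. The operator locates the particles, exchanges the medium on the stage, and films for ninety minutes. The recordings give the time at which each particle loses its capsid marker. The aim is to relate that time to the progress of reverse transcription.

The customary analysis starts the synthesis clock at medium exchange, yet synthesis may remain inhibited throughout the film. Expect little initial cDNA accumulation, even less than particle decay alone would suggest. Because the supporting evidence is limited, check in matching chambers. Measure early and late cDNA at exchange, hourly and much later under pulsed, continuous and drug-free conditions, all scaled to one drug-free reference. Treat exchange as time zero only if the pulsed curve quickly leaves the continuous one and approaches the initial drug-free slope. Otherwise, the recorded times include an unknown recovery period.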